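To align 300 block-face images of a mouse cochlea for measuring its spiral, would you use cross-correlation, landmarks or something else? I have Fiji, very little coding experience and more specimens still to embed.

I would use translation-only cross-correlation on features outside the cochlea, such as the block edges. Aligning on the tissue itself can straighten the spiral, because its real movement between slices gets treated as drift. Check even a smooth-looking stack from a fixed camera, as tiny shifts can accumulate and shear the spiral.

In Fiji, use File > Import > Image Sequence, install the Template Matching plugin and run Align slices in stack with a box around a block corner. This needs no coding. If the block also rotates, try Linear Stack Alignment with SIFT in rigid mode, checking that it is not following the tissue. Keep manual landmarks for the few slices that fail, and avoid affine or elastic transforms, which change the shape.

For the remaining specimens, embed plenty of visible spherical beads that survive your medium and span several cuts. Unlike a slanted edge, a sphere keeps the same centre at every depth. Measure centres with Analyze Particles, average their shifts between slices and subtract the running total from your traced coordinates. Alternatively, make three narrow holes around the cochlea, perpendicular to the cutting face, and fill them with coloured embedding medium. These should look straight and vertical in a reslice.

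Before measuring, enter the pixel size and cut thickness under Image > Properties. You can then trace the spiral in SNT, following the same structure throughout. A mouse basilar membrane should come out at roughly 5 to 7 mm.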